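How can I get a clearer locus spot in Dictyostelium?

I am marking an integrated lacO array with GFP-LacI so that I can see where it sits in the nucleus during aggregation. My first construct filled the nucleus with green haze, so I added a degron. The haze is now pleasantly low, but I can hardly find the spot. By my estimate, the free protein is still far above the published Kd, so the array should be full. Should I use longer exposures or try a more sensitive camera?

Remove the degron and express stable GFP-LacI from a weak promoter. Your array is probably underfilled, because destroying a bound molecule vacates its operator. Degradation adds to the dissociation rate, giving Kd,app = (koff + kdeg)/kon, where kon is the association rate constant. Since LacI lets go slowly, spots can be tenfold or more dimmer at equal free concentration. With background shot noise dominating, a tenfold loss demands roughly a hundredfold longer exposure.

That size rests on one degron in yeast, which might also hinder binding directly, so compare both versions in your amoebae at matched nuclear background.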